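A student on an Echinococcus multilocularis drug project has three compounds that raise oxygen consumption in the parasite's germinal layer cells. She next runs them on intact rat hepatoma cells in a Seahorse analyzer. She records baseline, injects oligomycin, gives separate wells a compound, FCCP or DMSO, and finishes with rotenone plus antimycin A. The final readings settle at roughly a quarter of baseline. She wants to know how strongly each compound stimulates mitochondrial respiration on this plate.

**Question 1. Can she treat the final readings as non-mitochondrial oxygen consumption?**

Yes. That interpretation fails when rotenone and antimycin A leave the oxygen consumption rate (OCR) unchanged, as one laboratory has reported for intact E. multilocularis germinal layer cells. Subtraction then removes nearly the whole signal, even though the mitochondria are active. Her plate, however, holds mammalian cells, and their OCR falls to a clear plateau within the usual 20–30% of baseline. The inhibitors have worked, so the standard correction applies.

**Question 2. How should she calculate the responses?**

She should first check that cell-free background has been removed and that baseline rates lie well above it. For each well, she then takes the final plateau as non-mitochondrial OCR and makes three subtractions.

- Basal mitochondrial respiration equals the last baseline reading minus the plateau.
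- Leak respiration equals the reading after oligomycin minus the plateau.
- Stimulated respiration equals the reading after compound, FCCP or DMSO minus the plateau.

Stimulated respiration minus leak gives the rise following the injection. She can divide that rise by basal mitochondrial respiration to compare wells. This denominator is stable because about three quarters of the baseline signal remains. Skipping the correction would inflate it with oxygen consumed outside the respiratory chain.

**Question 3. What else does she need before calling a compound an uncoupler?**

She should titrate FCCP and each compound separately, because their peaks may occur at different concentrations. Every plate needs FCCP and matched DMSO, and she should run at least three independent experiments, reporting concentrations alongside responses. Finally, she should stain treated cells with the membrane potential dye TMRE and compare fluorescence per unit area with both controls. Higher OCR despite oligomycin, together with lower fluorescence than in DMSO, supports uncoupling.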